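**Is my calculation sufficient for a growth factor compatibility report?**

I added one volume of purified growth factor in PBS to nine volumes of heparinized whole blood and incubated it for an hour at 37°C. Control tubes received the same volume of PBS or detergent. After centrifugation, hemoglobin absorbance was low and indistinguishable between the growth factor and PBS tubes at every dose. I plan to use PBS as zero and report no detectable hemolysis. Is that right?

Rejecting your PBS control would cost you an unnecessary repeat. Buffer can be a misleading zero for washed cells in protein-free medium, where a test protein may reduce background lysis and mask its own activity. That situation calls for a matched albumin control. You used whole blood, however, so every tube already contains abundant protective plasma protein. Go ahead with 100 × (A_sample − A_PBS) / (A_detergent − A_PBS), where A is absorbance, and report no detectable hemolysis in whole blood at the doses and incubation time tested.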